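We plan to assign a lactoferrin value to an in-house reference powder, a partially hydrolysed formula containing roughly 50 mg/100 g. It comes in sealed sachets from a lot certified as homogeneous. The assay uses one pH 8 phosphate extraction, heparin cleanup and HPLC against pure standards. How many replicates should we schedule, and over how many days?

Variation between sachets would normally be the concern, but the certificate covers that. Notice instead that every replicate shares a preparation that your calibrants never experience. Averaging reduces scatter while leaving a shared loss intact. If lactoferrin stays in the residue or slips past the heparin, you will assign a precise but low value, and later runs with the same fault will look correct.

Triplicates on five days are a reasonable start, but schedule a spike recovery check ahead of them, with two warm phosphate extractions. Although plain phosphate is often adequate, labs disagree by about twofold on this kind of formula, and the cause remains untested.

Should recovery fall below 90%, move to pH 6.0 phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. At your content, budget for two or three extractions per replicate. Only one lab's evidence backs this mixture, so verify its recovery in your powder before starting the five days.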